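A hasty reader would take the plateau in an EDTA titration of cyanobacterial membranes for their top speed. EDTA accelerates their NADPH production by removing part of ATP synthase, but it also detaches light-collecting antennae, and in dim light this cancels much of the gain. Whenever preparation takes more from treated samples than from controls, a real effect can look small.

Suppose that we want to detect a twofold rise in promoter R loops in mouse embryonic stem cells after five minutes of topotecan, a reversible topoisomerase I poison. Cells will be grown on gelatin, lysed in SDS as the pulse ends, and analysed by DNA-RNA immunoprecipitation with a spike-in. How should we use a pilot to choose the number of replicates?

A power calculation inherits any loss built into the pilot. Lysis here corresponds to the EDTA treatment, and the induced hybrids to the antennae. In human cancer cells given camptothecin, SDS denatures the trapped topoisomerase and leaves permanent nicks, which probably allow nearby hybrids to unwind. Controls largely escape. The same is a reasonable suspicion with topotecan in mouse cells, where extra replicates might only sharpen an underestimate.

Antennae can be added back, but lost hybrids cannot, so the DNA should be allowed to reseal before lysis. Give the pilot a second arm in which cells are rinsed with PBS and kept in drug-free medium at 37°C for 15 minutes. This arm should show larger gains if the suspicion holds. Measure protein-linked DNA in parallel dishes, adopt the shortest recovery that brings it near baseline, and calculate replicate numbers from the variance at that interval.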